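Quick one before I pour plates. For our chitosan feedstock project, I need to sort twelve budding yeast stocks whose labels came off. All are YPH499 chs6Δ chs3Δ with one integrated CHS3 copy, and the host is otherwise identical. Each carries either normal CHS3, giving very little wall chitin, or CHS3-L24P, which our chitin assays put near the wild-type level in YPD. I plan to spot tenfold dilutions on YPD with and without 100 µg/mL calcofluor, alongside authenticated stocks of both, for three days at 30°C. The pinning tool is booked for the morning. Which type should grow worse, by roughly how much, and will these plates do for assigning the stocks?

Calcofluor selection was built around the contrast between yeast with normal wall chitin and mutants with very little. The dye binds nascent chitin and disrupts wall assembly, so chitin-rich cells are inhibited and chitin-poor cells resist it. The test therefore requires a large chitin difference, expressed on the test medium, in otherwise comparable strains.

The first requirement is met. Without Chs6, normal Chs3 is largely retained inside the cell, which explains the low chitin. L24P evidently bypasses that block. Partial rescue could leave an ambiguous phenotype, but the measured chitin is near the wild-type level. That measurement was made in YPD, so no change of medium separates the assay from the prediction.

The strains are also comparable. Each has one integrated copy, which excludes plasmid loss and copy-number variation on nonselective plates. Chs1 and Chs2 are common to both types and make too little chitin to erase the contrast. Unequal inocula or poorly recovered stocks could imitate sensitivity, but would also show on the plate without dye.

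The remaining question is dose. A concentration of 100 µg/mL normally inhibits cells with wild-type chitin strongly while sparing deficient ones. Potency varies somewhat with the dye preparation and medium pH, but the authenticated stocks experience the same conditions and define both outcomes directly. Three days at 30°C is ample, and occasional resistant colonies in a dense spot would not resemble growth throughout a dilution series.

The CHS3-L24P stocks should grow worse on calcofluor, probably by two to four tenfold dilution steps, while normal CHS3 stocks grow nearly as well as on plain YPD. The direction is very likely, although the size is an estimate. The plates will do as planned: pour them and assign each stock by the authenticated control it matches.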